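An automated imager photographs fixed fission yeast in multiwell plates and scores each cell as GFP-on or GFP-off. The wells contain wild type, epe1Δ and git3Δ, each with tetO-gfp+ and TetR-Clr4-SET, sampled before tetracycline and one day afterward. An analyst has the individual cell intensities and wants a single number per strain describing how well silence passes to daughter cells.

Let w(s) be the fraction starting dark in chromatin state s, and r(s) the chance that their descendants score dark. Assuming equal growth and no new silencing, final/initial off fraction = Σw(s)r(s)/Σw(s). Division removes the total but leaves the mixture of states, so differences in the ratio isolate inheritance only when starting mixtures match. Limited evidence indicates that git3Δ and low glucose, unlike epe1Δ, weaken initial silencing here despite increasing boundary spreading. Therefore, compare pretreatment intensity distributions with silenced wild type and unsilenced cells. If they are shifted, report defective initial silencing and leave inheritance unresolved.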